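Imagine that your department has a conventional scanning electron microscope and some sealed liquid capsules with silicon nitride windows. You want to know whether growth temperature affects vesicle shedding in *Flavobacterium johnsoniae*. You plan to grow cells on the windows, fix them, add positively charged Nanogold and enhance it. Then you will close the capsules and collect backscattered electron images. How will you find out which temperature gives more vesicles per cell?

Start with what we know from atmospheric SEM, which also looks through a window into liquid. There, gold gives you beautiful outlines and filaments in this bacterium, yet the released vesicles remain indistinct, even when it sheds heavily. You could admire the picture, write down a low number, and be wrong. Why gold does this is unknown. What makes the vesicles countable is following it with a heavy-metal sequence called modified NCMIR staining.

Let me walk you through it. You are at the fume hood, at room temperature, rinsing with double-distilled water between labeling, enhancement and each stain. Take your overnight culture, still on its window, and fix it for half an hour in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate at pH 7.4. Label for twenty minutes with the 1.4 nm gold at 6 µM, and enhance for ten.

Now wash with 0.15 M cacodylate containing 2 mM calcium chloride, again at pH 7.4. In that buffer, give twenty minutes of 2% osmium tetroxide with 1.5% potassium ferricyanide. Read the bottle, because the standard recipe uses ferrocyanide. Next come twenty minutes of filtered 1% thiocarbohydrazide and thirty of 2% aqueous osmium tetroxide. Leave the sample in 2% uranyl acetate overnight at 4 °C. In the morning, give it two minutes of 0.4% lead citrate, and image in glucose solution to mop up radicals. Use every step.

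Your capsules are a different setup, so check them. Image a vesicle-rich strain with and without the counterstain, and stain a capsule holding only medium. If that blank has particles, or you see no vesicles either way, turn to negative-stain TEM. If it is clean and vesicles need the counterstain, counterstain at every temperature, and report your counts per cell and per area as vesicles retained near the window.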